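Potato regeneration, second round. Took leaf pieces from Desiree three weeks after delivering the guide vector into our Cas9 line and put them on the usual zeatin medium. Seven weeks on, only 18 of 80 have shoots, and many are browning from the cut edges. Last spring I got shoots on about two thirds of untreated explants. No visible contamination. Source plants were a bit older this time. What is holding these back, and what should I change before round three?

My best bet is the older source tissue, which regenerates less well and browns more, probably made worse by vector stress. Last spring's explants were untreated, so that comparison can't separate the two.

For round three, I'd make these changes in order:

1. Start with vigorous plants, ideally three to four weeks from subculture, and take young, just expanded leaves. Include internodes if the vector reaches them, as they regenerate well in Desiree.
2. Harvest some at 10 to 14 days after delivery as well as at three weeks, checking editing in both and avoiding yellow or necrotic tissue.
3. Limit browning by cutting with a sharp blade on wet paper, keeping plates dim for the first week, and transferring every 10 to 14 days. Use vented tape, since potato is sensitive to ethylene.
4. Make fresh zeatin and add it after autoclaving. If you use a single medium, try a week on about 2.5 mg/L zeatin riboside with 0.2 mg/L NAA, then 2 mg/L with 0.02 mg/L each of NAA and GA3.

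Run young and old leaves, each treated and untreated, at about 20 explants per group. Poor old leaves implicate age, poor treated leaves implicate the vector or target, and failure throughout points to the medium.

Meanwhile, trim and transfer anything still green, and genotype shoots from your 18, since you may already have what you need.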